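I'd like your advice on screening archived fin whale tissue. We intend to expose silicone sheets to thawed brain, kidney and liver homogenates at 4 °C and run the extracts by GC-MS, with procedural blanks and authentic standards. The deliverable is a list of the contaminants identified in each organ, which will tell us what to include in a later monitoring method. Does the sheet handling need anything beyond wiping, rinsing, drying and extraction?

Your handling is sufficient. Extra weighings matter when concentrations are compared, because sheets absorb contaminant-bearing lipid and their weight gains differ between organs in ways that fat content predicts poorly.

You are only listing identities. A compound carried in by absorbed lipid still came from that organ, and a lipid correction would rescale its concentration without changing what it is. Clean up the extracts as usual, confirm retention times and spectra against your standards, and exclude signals explained by the blanks. Go ahead and report the detections for each organ without a weight-gain correction.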